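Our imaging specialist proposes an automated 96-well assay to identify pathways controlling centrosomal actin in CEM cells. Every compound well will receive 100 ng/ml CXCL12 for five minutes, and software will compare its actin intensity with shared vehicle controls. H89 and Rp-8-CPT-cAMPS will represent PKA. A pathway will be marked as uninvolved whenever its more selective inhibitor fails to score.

This plate can miss PKA. Rp-8-CPT-cAMPS leaves CEM actin loss intact at the proposed dose, although it partly inhibits the loss at a quarter of that dose. It also increases resting actin, which shared vehicle controls cannot correct for. Give the antagonist (200 µM, 30 minutes) and vehicle their own wells at 0, 25 and 100 ng/ml. Have the software calculate unstimulated minus stimulated intensity within each treatment, and flag smaller losses wherever vehicle still responds clearly. Revise the plate map before screening.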